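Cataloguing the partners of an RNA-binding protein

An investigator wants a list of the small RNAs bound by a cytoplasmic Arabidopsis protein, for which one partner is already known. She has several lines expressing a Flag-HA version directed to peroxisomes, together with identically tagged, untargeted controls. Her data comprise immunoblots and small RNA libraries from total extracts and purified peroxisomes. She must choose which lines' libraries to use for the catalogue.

A catalogue restricted to lines with strong peroxisomal protein bands could omit valid libraries and the partners they contain. An HA-tagged protein may be plentiful in total extract and deliver RNA efficiently, yet be scarcely detectable in peroxisomes, even with an antibody against the protein itself. Evidence for this is limited, so each fusion needs testing.

Qualify lines by the known partner. Across biological replicates, it should accumulate in peroxisomes only with targeting. Confirm that it is present in both total extracts and that marker recovery is comparable. Retain qualifying lines even if their bands are faint. For supporting blots, load more peroxisomal protein for the fusion than for the marker, guided by a loading series, and report the difference.

Next, list other RNAs showing the same targeting dependence and compare them with an immunoprecipitate of the untargeted protein. Extra candidates may be real, since cargo can remain enclosed after dissociating. Use immunoblots or mass spectrometry to check for other RNA-binding proteins that could have carried them. Do not interpret cargo abundance as binding affinity.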